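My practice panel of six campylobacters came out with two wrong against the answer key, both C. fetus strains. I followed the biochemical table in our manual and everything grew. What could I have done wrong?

My best bet is the 1% glycine test, assuming you got the species right and the subspecies wrong. Subspecies fetus grows on it and venerealis usually does not, but the result is very sensitive to technique.

Compare your answers with the key to narrow it down:

- If you called venerealis fetus, the inoculum was probably too heavy or the glycine too weak. This fits best if everything grew on glycine too. Use a light suspension, about McFarland 1, on fresh medium, and don't count a film of inoculum as growth.
- If you called fetus venerealis, suspect an old or sparse inoculum. Use a 48-hour culture and require good growth on a glycine-free plate alongside.
- If the biovar was wrong, check the H2S method. Intermedius is positive with lead acetate strips over cysteine broth, but all C. fetus are negative in TSI. Some intermedius strains blacken the strip slowly, so if yours was white at three days, read it again at five.
- If the species was wrong, you may have trusted growth at 42 °C, which some C. fetus manage. Expect growth at 25 °C, negative hippurate and indoxyl acetate, and usually cephalothin sensitivity.

Repeat both from single colonies beside known strains of each subspecies, microaerobically at 37 °C, reading at three and five days. If the controls behave and yours still disagree, check for swapped labels and ask how the key was made, since biochemical and molecular assignments sometimes conflict.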